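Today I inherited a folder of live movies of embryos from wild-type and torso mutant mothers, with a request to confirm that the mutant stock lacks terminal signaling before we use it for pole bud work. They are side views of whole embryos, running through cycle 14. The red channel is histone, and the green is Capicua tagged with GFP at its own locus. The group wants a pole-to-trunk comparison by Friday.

The main job is to measure nuclear Capicua at the poles and in the trunk of embryos at the same stage. I will pick early cycle 14, outline somatic nuclei from the histone channel, subtract background, and divide the polar mean by the trunk mean, treating each end separately.

Is there any reason to distrust that ratio? There would be with strongly expressed GFP:Grp1[PH]. That PIP3 probe can remain concentrated at the poles without Torso, possibly by attaching to other lipids, and I would then need membrane-to-cytoplasm ratios from single buds, followed up to cycle 10 metaphase. But my green signal is endogenous Capicua, a transcriptional repressor that Torso signaling clears from terminal nuclei. I am watching the regulated protein itself, and no lipid probe is involved.

So the requested comparison is appropriate. Wild-type ratios should sit well below one, and embryos lacking signaling should be near one. I will plot each embryo as a point, compare genotypes with a Mann–Whitney test, and send the figure with representative side views.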